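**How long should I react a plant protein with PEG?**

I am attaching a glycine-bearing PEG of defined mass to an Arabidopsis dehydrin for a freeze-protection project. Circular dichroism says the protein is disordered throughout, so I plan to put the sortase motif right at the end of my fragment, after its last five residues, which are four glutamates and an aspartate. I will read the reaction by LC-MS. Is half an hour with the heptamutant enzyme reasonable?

**Best answer:** Probably not with that junction. Even a fully disordered protein can ligate sluggishly when several acidic residues sit against the motif, possibly because they hinder its leucine from entering the enzyme's pocket.

If you need something like half an hour, place a ten-residue glycine-serine spacer ahead of the motif. If preserving the fragment matters more, use a single glycine and budget about four hours for high conversion. Either way, keep the extra glycine following the motif and work at room temperature.

Those estimates apply to a large excess of triglycine and come from very few proteins. Test your own PEG reagent at its planned concentration, withdrawing an aliquot every 30 minutes over four hours. In each deconvoluted spectrum, divide the conjugate's area by the total for conjugate, starting protein and hydrolyzed protein. Group solvent adducts with the species they came from. Harvest when that fraction stops climbing, then compare the conjugate with unmodified dehydrin by circular dichroism or your protection assay.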